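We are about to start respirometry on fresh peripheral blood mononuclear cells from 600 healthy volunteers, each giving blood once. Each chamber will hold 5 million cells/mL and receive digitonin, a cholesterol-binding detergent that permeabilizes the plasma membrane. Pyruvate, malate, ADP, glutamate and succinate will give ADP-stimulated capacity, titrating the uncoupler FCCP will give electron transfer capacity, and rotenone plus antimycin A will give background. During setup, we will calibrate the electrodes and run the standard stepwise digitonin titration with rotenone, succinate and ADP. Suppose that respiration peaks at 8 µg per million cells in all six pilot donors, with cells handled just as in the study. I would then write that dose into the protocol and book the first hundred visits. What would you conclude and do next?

Agreement among six donors makes 8 µg per million cells a reproducible optimum for the pilot assay. Differences in cell handling are excluded by the design, and large donor differences look unlikely given that agreement. What remains is whether the pilot tests everything the study will ask of the mitochondria.

At the stated density, the cells meet 40 µg/mL digitonin. The cholesterol-rich plasma membrane opens, cytosol is diluted, and succinate and ADP enter. The detergent stays in the chamber, where it can also reach the mitochondrial outer membrane, which has less cholesterol but is not immune. Some cytochrome c could escape at a dose that still gives the highest pilot rate, because that peak balances improved access against any early damage.

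In the pilot, rotenone leaves only complex II supplying electrons, and phosphorylation may further restrict flux. The downstream chain can therefore have capacity to spare, hiding a partial loss of cytochrome c. In the study, the same mitochondria receive the whole dose at once, sit through several additions, take electrons from both complexes I and II, and are finally driven to their limit by FCCP. Any lost reserve would matter most at this late step, which is meant to measure exactly that reserve.

Electron transfer capacity could thus be underestimated while ADP-stimulated respiration looks healthy. Titrating FCCP would simply find the lowered ceiling, and neither electrode calibration nor background subtraction would correct it. Damage has not been shown, but it is quite clear that the pilot cannot exclude it, and volunteers who give blood once cannot be remeasured.

The dose should stay provisional until fresh pilot cells have gone through the complete study sequence, with its real timing, in parallel chambers at 8 µg and at lower doses such as 4 and 6 µg. Add cytochrome c at the FCCP maximum to expose outer membrane leakage. Adopt the lowest dose that gives full ADP-stimulated and uncoupled rates with little cytochrome c response, which may still prove to be 8 µg, and then book the hundred visits.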